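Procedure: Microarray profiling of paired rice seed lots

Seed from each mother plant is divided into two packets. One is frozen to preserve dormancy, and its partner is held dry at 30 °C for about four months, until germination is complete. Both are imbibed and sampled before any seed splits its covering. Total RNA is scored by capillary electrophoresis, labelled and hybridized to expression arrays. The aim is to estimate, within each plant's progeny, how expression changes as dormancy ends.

Warm, dry storage for a few months can itself reduce the RNA Integrity Number (RIN) by around two units without reducing germination. The difference lies in the RNA, so neither pairing by plant nor using arrays removes it. It can also persist through early imbibition.

1. Write down a separate expected RIN for each packet type. If dormant seed gives 8 to 9, plan on 6 to 7 for its partner. A single expectation would make ordinary afterripened extracts look like failures.
2. Test a few pairs first. Support for the two-unit figure is limited to one genotype and regime, and species, duration, temperature or moisture may change it. It does not extend to seedlings or to dormancy broken by chilling or chemicals.
3. Get the array facility's agreement to run samples near 6, using one labelling method suited to that quality. A threshold of 7 could break every pair, while two labelling methods would add another confounder.
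4. Process partners side by side. A repeatable deficit, with sound dormant RNA and full germination, indicates a treatment effect, and repeating the extraction will probably only waste seed. Investigate if dormant scores slip, replicates are irregular or values sink well below 6.
5. Add an incubation of several days at a temperature that prevents germination. RIN follows dormancy status within the pairs, so statistical adjustment can subtract real biology. A second low-RIN group lets you ask whether low integrity alone produces the expression shift.
6. Compare the number of genes detected, the strongest signals and the clustering of arrays. If the first two hold steady and just one low-RIN group stands apart, degradation is unlikely to be driving the separation. Individual probes may nevertheless be biased.
7. Report increases in fermentation and respiratory transcripts cautiously, because seeds may be recovering from storage as well as leaving dormancy.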